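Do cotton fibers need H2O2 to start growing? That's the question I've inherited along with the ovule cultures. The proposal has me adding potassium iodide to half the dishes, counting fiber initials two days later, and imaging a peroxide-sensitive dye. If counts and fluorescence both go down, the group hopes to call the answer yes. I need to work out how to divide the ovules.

Those two readings would leave superoxide unexamined, and iodide moves that signal too in Arabidopsis. It climbs in repeatedly treated petals, a finding backed only by unmeasured pictures from one stain. In other labs' hands it drops, in ROS-overproducing mutant or pathogen-exposed roots. For cotton ovules I can't presume a rise, a fall or no change, and one extra stain is cheap.

I'll take ovules from several plants at my actual dose and timing, with mock cultures alongside. Some will spend 30 minutes in 40 µM dihydroethidium for superoxide. Others will spend 30 minutes in 10 µM CM-H2DCFDA for H2O2, followed by three rinses. The buffer throughout is 50 mM PBS, pH 7.4. I'll measure the same part of the epidermis without changing settings between treatments.

A superoxide shift either way needs nitroblue tetrazolium confirmation and goes in the report. Even a peroxide-only drop needs a second scavenger before I credit H2O2. So I'm dividing each treatment's ovules into four lots, for fiber counts, peroxide, dihydroethidium and the confirming stain.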